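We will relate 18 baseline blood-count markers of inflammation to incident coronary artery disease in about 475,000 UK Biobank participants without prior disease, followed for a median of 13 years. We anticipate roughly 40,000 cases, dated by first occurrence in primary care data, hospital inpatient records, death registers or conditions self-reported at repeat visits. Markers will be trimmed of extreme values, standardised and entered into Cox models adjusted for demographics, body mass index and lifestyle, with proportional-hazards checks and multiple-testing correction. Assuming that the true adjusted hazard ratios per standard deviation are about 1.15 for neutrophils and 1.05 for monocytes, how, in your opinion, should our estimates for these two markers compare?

A Cox model compares the marker values of each new case with those of everyone still at risk, so its precision depends mainly on the number of events. With 40,000 cases and standardised markers, the standard error of each log hazard ratio should be roughly 0.005, or slightly more after adjustment. Standardisation also puts neutrophils and monocytes on a comparable scale.

Self-reported diagnoses might introduce some false cases, but they are unlikely to affect this comparison. Only a minority of participants attend repeat visits, and most real coronary diagnoses also reach hospital, primary care or death records, so cases resting on self-report alone should be few. Even if 5% of all cases were false and unrelated to blood counts, the estimates would shrink only to roughly 1.14 and 1.047. Both markers are tested against the same outcome, so they would be diluted in similar proportion and keep their order.

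Your estimates should therefore fall close to the assumed values, at about 1.15 for neutrophils, with a rough 95% confidence interval of 1.14 to 1.16, and about 1.05 for monocytes, with an interval of roughly 1.04 to 1.06. Even the monocyte association lies around nine standard errors from the null, so both should comfortably survive correction for 18 tests. The gap between the log hazard ratios, about 0.09, is far beyond sampling error. Neutrophils should show the clearly stronger association, nearly three times that of monocytes on the log scale.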